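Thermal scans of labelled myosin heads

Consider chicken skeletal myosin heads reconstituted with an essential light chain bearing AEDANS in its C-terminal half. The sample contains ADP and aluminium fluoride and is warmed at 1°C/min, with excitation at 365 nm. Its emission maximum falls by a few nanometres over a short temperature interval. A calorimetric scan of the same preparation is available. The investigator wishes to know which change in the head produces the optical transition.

The essential reference is the labelled light chain by itself. Shorter wavelengths are commonly taken to mean burial, and dissociation is expected to expose the dye. Yet the detached chain can provide surroundings in which AEDANS emits roughly 5 nm further to the blue. This direction rests on few spectra and must be checked for each site.

First record the free chain and the complex before heating. Then heat each, following the ratio I450/I535. Normalize the complex's curve and fit P(T) = 1 − 1/[1 + exp((T − T0.5)/d)] to obtain the midpoint T0.5 and width d. A free chain that is bluer from the outset and has no transition makes release the leading explanation. Identical starting spectra exclude release as the sole cause.

For physical support, cool heated aliquots, centrifuge at 140,000 g for 20 minutes and look on gels for soluble light chain without heavy chain. Compare T0.5 with the first calorimetric transition at the same heating rate. Agreement supports release accompanying regulatory-domain melting, although it leaves their order unresolved.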